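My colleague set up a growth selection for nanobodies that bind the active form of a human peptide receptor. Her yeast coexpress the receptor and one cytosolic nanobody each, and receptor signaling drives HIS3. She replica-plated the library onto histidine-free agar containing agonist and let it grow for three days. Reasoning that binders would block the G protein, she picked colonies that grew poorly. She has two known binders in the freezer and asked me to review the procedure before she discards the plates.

Keep the plates, because the best binders may be among the strongest growers. Human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently chaperone more of them there. Below saturation, output fold change is roughly surface receptor fold change times the fraction of signaling retained per receptor. Some pairs give twofold to more than tenfold enhancement, while others inhibit.

First express both known binders and an irrelevant nanobody in the library vector. Titrate agonist, using enough 3-aminotriazole to keep growth from saturating. Compare background-subtracted binder-to-control ratios at zero and maximal agonist.

If the benchmarks inhibit, her picks stand. If they enhance, pick strong growers with agonist and retain those matching control without it. Retransform them, requiring reproducibly higher stimulated output and unchanged basal output. Then check an unrelated receptor and an agonist-affinity shift.

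Evidence for enhancement comes from a few related nanobodies on one mutant receptor, and chaperoning rests on correlation. She can test it by measuring surface receptor with and without nanobody.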